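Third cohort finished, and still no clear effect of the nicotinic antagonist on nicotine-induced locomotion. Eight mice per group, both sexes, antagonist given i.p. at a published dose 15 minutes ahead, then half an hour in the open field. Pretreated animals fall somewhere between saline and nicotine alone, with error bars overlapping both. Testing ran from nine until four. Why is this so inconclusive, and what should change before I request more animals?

Most likely the study is underpowered. Eight per group reliably detects only differences of about 1.5 standard deviations, and sex and time of day add noise. Nicotine can also depress and then stimulate locomotion, so half-hour totals may blur its effect.

First reanalyse all cohorts together in five-minute bins, including cohort, sex and testing time. Compare pretreatment directly with nicotine alone, since overlapping error bars aren't a test.

If nicotine's own effect is weak, pilot its dose after habituating mice to injections. If it's robust, suspect incomplete block and vary the antagonist's dose or timing, with 1 to 2 mg/kg mecamylamine as a benchmark.

Then request one study powered for partial reversal, probably 20 or more per group, with an antagonist-only group and treatments balanced within a three-hour window.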